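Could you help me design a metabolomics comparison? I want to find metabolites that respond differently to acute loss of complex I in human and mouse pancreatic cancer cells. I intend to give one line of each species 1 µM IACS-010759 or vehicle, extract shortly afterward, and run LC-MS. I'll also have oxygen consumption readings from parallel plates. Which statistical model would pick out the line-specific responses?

Model log abundance with line, treatment and their interaction, but settle dosing first. If one line is only partly blocked, that interaction will mistake unequal inhibition for different metabolism. Acute IACS-010759 requirements differ about fivefold between B16-F10 melanoma and HCT116 colon cells. No general species rule is established, so your pancreatic lines need their own measurements.

1. In your extraction medium, test doses on both sides of 1 µM, with equal DMSO of no more than 0.1%.
2. After baseline, add drug, oligomycin, independently titrated FCCP, and finally rotenone with antimycin A. Select each line's lowest dose that eliminates maximal respiration.
3. Check that this dose slows parental cells but not isogenic complex I knockouts, each against vehicle. Use 72 hours in high-glucose medium with pyruvate and uridine. If knockouts slow, switch dose or compound.
4. Verify in permeabilized cells that pyruvate/malate-supported ATP production collapses while succinate-supported production survives.

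Off-target metabolic changes that leave growth alone can still slip through, so state that limit. Collect your LC-MS samples at the two validated doses, even if they differ, and then fit the interaction.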